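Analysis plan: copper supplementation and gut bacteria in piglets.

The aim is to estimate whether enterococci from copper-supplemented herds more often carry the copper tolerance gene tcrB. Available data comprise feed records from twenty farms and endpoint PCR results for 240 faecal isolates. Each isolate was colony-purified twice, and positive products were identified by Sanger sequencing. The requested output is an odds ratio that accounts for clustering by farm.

Carrier status will be established before modelling. Trace template can survive colony purification and sequence correctly, so an odds ratio based on bands could reflect background DNA.

Every positive isolate will undergo qPCR against quantified standards, and tcrB copies will be divided by copies of a single-copy chromosomal gene. Ratios of roughly one or more will be coded as carriage. Those around 0.001 or below will be recorded as trace and grouped with noncarriers. Intermediate isolates will have individual colonies retested. Because these boundaries are provisional, representative genomes will be checked before fitting the mixed logistic model.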